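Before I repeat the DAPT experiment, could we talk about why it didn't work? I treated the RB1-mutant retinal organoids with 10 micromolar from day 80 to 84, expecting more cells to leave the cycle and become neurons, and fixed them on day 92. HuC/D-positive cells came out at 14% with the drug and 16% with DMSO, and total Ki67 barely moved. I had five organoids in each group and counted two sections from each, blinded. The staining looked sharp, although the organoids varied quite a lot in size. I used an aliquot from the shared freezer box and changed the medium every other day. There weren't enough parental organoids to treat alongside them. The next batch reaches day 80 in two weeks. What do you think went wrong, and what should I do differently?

Most likely, DAPT had few responsive cells to act on: RB1-mutant cone precursors can divide independently of Notch. The readout could also hide a response. Progenitors released at day 80 mostly become photoreceptors, which HuC/D normally misses, while tumor-like cones can transcribe ELAVL3 (HuC) and may be inflating both counts. An inactive aliquot is next on my list, and 14% versus 16% is probably noise.

Before the next batch, treat spare organoids with fresh DAPT, the old aliquot or DMSO for 24 hours, then measure HES5 by qPCR. If only fresh drug lowers it, blame the aliquot. Also stain leftover sections for HuC/D, CRX and Ki67 together, counting only HuC/D-positive, CRX-negative cells as inner neurons.

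Then repeat at 10 µM, refreshed daily, with eight to ten size-matched organoids per group and parental controls. Fix on days 84 and 92 after a two-hour EdU pulse, scoring EdU separately in VSX2 and CRX cells. If progenitors are already scarce, try days 45 to 60.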